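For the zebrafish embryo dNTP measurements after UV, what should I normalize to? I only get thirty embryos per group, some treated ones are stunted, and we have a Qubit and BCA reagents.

I'd normalize to DNA measured by Qubit in the same sample, and report pmol of each dNTP per µg of DNA. Stunted embryos probably have fewer cells, so per embryo values alone could look like depletion. BCA is a poor first choice because yolk dominates the protein in young embryos, and delayed ones may retain more of it.

You can get both measurements from the same embryos:

- Count and dechorionate them, remove the medium and snap freeze.
- Homogenize in cold 60% methanol, adding labelled internal standards if you're using mass spectrometry. Spin and take the supernatant for dNTPs.
- Digest the pellet in about 200 µl of Tris and EDTA buffer with 0.5% SDS and 0.2 mg/ml proteinase K at 55 °C until dissolved.
- Dilute the digest to bring SDS within the kit's tolerance, then read it with the high sensitivity dsDNA assay. Check that two dilutions agree.

If your extraction involves boiling or acid, set aside a tenth of the homogenate for DNA beforehand, because denatured DNA reads low. Try the procedure on spare untreated embryos first to find the smallest pool that gives a reliable dGTP signal, usually the weakest. If you need all thirty, use one pool per group and repeat with at least three independent clutches.

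Report pmol per embryo and DNA per embryo alongside, so readers can see whether the denominator drives the result. If DNA recovery proves erratic, fall back on per embryo values and each dNTP's share of the total. Protein is only worth using with consistently deyolked embryos, and that handling can disturb the pools.

Exclude dead embryos, but keep the stunted ones and record their proportion. Dead cells within live embryos can still contribute DNA after losing their nucleotides, mimicking depletion. This may not matter at your dose, so check a few siblings with acridine orange if dNTPs come out low. Photograph each group before freezing and, if you can, include younger untreated embryos matched by stage, which helps separate a UV response from developmental delay.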